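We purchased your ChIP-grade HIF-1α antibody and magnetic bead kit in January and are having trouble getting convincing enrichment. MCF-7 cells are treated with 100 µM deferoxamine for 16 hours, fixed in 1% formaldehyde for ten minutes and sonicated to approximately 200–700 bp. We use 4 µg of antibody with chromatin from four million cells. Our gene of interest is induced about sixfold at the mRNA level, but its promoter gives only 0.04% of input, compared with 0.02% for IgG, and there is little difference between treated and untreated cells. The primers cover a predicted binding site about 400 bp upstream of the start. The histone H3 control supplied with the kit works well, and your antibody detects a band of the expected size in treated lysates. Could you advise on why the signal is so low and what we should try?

The likeliest explanation is that HIF-1α does not bind where your primers sit. Most predicted sites are unoccupied, and many functional ones lie in distant enhancers. Your H3 and western results are reassuring, although neither proves that HIF-1α is being precipitated.

The quickest test is to run your remaining ChIP DNA with primers for established sites, such as the CA9 promoter or the VEGFA response element about 1 kb upstream, plus a gene desert. Look for at least fivefold enrichment over the negative region, increasing with treatment.

- If the controls enrich, the ChIP works. Choose new primers from published MCF-7 HIF-1α and HIF-2α ChIP-seq peaks. Induction could also be indirect or independent of HIF, since iron chelation has broad effects, and siRNA against each subunit would test that.
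- If they fail, first suspect loss of HIF-1α during harvest, as it degrades rapidly once inhibition is relieved. Add formaldehyde directly to the treatment medium without washing, and compare 4–6 hours of treatment with 16.
- If enrichment remains weak, use ten million cells and an overnight antibody incubation, with the gentlest sonication that gives your fragment range. Blot the input, unbound and bound fractions to check capture.

If HIF-1α is present in the input but is not captured, send technical support those blots and the lot number, and try an independent antibody.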